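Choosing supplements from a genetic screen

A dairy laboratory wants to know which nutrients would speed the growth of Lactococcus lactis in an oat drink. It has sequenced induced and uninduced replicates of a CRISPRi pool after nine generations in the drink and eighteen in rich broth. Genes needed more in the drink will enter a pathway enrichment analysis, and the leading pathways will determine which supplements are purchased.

Enrichment inherits any bias in the gene list. When depletion levels off, per-generation scores make universally essential pathways appear specific to the shorter screen. If broth fold changes are not proportionally double those in oats, first estimate doublings as n = m + log2((x + 0.5)/b), where m is generations, x is induced abundance and b is mean uninduced abundance, both per million. Cyclic LOESS across all induced samples yields n*. Rebuild counts as b × 2^(n* − m), restore read totals, round, and test interactions, omitting generation scaling if the corrected slope is near one. Because this correction is little tested, verify key mutants before buying supplements.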